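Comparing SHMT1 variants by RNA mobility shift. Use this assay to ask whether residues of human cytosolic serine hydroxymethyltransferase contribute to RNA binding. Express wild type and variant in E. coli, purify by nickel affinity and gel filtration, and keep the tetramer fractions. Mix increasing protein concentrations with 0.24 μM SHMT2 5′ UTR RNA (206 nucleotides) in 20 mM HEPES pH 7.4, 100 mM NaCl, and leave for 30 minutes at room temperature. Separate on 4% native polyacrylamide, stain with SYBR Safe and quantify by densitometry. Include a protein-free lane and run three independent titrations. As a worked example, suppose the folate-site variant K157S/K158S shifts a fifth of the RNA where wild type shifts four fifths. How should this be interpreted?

Let's imagine that we report these lysines as contributing to RNA binding and turn out to be wrong, despite a clean protein-free lane and three matching titrations. The step those controls can't see is what happens to the protein after gel filtration. We dilute it into buffer without added pyridoxal phosphate, and if the variant then fell apart into dimers, we could mistake lost assembly for lost contacts.

How much dissociation would we need? At the same protein concentration, the ratio of bound to free RNA drops from 4 to 0.25. That is roughly a sixteenfold change in apparent affinity if we ignore protein depletion, so most of the variant would have to become inactive. A small dimer population wouldn't do it. Cofactor-dependent tetramer formation is characteristic of mitochondrial SHMT2, whereas human SHMT1 remains tetrameric even without cofactor. We have also selected variant that held together through the dilution of a sizing column, and then kept it for just half an hour in mild buffer. Wholesale dissociation is unlikely.

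We might also worry that removing two positive charges per subunit makes the complex fall apart faster in the gel. That could exaggerate the size of the difference, but faster release would itself usually reflect a weakened interaction. Measuring loss of the free RNA band also spares us from assuming that bound RNA stains equally well.

So we take the result at face value: K157S/K158S binds this UTR substantially more weakly, and one or both lysines contribute to binding, most plausibly through electrostatic interaction with the backbone. This supports involvement of the folate-site region, although it doesn't prove direct contact or separate the two residues. We should take the size of the effect from the full titrations, fitted with allowance for the 0.24 μM RNA, and report the affinities as apparent.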